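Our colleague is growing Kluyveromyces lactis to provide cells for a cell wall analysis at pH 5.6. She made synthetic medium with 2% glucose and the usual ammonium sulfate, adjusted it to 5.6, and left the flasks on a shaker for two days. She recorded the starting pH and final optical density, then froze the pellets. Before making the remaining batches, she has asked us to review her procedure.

Supply the nitrogen as 2.5 g/L ammonium sulfate plus 2.5 g/L urea, and add a little buffer. Ammonium assimilation acidifies the culture, so her frozen cells probably finished far below 5.6. Urea pushes pH upward, and combining the two cancels much of the drift while preserving growth. Switching entirely to urea would leave an upward drift, and it can markedly slow baker's yeast.

She should combine both sources with 1.7 g/L yeast nitrogen base lacking amino acids and ammonium sulfate, 20 g/L glucose and her supplements. She then adds 11.6 mM disodium hydrogen phosphate and 4.2 mM citric acid, adjusts to 5.6 with either stock, and filter-sterilizes, since heat decomposes urea.

A fall of a few tenths of a unit is normal. Five times this buffer gives tighter control at 5.6, but she should not carry that habit to neutral pH, where even about 35 mM can cause a long lag.

Evidence in this species covers only one strain, so she should first compare growth with her ordinary medium and measure pH initially, midway and at harvest.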